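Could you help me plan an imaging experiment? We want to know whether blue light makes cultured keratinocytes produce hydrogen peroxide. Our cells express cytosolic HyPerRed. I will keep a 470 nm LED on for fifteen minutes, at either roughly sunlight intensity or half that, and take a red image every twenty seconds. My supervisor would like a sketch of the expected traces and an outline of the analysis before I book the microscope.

Sketch both traces flat at 1.0 for about two minutes and then falling, with the stronger light steeper and lower. Blue light bleaches HyPerRed. Oxidation can at most roughly double its brightness, while bleaching keeps accumulating, so fluorescence can drop as peroxide climbs. This shape rests on limited evidence from yeast, so check the timing in a keratinocyte pilot.

To recover the peroxide signal, proceed as follows.

1. Prepare cells expressing the peroxide-insensitive C199S variant, and image them at both LED settings with identical acquisition and timing.
2. For both probes, divide each cell's median fluorescence by its value before illumination to get f(t).
3. Calculate R(t) = f_sensor(t)/mean[f_C199S(t)], matching the time point and intensity.
4. Plot mean R with its uncertainty beside the uncorrected curves.

Peroxide will appear as HyPerRed fading less than C199S. If stronger light makes more peroxide, your lowest raw trace should become your highest corrected one. R assumes that the probes bleach alike, and it reports relative change only. Finally, add peroxide under minimal illumination to confirm that only the active sensor responds.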